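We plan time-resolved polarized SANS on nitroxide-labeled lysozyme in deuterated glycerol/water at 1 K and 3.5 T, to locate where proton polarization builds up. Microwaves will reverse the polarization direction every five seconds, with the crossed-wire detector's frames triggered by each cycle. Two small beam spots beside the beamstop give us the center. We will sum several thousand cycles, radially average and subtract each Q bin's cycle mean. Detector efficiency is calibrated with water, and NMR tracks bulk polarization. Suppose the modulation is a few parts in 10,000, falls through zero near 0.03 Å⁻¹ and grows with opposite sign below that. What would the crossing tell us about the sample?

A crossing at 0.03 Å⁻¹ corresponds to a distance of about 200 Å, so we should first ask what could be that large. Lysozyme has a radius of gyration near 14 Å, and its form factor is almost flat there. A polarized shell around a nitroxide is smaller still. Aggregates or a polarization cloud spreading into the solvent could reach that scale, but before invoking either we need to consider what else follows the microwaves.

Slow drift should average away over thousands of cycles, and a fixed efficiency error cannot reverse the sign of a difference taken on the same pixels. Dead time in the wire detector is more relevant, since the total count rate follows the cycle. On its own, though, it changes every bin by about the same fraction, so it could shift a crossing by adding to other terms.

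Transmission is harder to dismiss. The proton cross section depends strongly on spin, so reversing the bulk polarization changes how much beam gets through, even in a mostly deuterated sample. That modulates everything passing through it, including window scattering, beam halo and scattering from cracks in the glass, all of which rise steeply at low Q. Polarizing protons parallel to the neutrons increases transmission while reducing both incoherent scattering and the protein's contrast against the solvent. How large is that change, though? With so few protons, a small swing in bulk polarization barely alters transmission, and NMR lets us calculate it. If the beam spots vary much more, we must suspect the detector, since any response locked to its framing also survives summing and mean subtraction.

It takes experiment, rather than argument, to learn what happens next. On at least one crossed-wire detector, pixels oscillate with the frames, probably through the readout. Beam spots then mimic a transmission change, and their modulation spreads along the wires into low Q, where it can cancel the real signal.

Our crossing risks being that artefact, so it tells us nothing structural yet. We will leave the frames unnormalized by the spots, measure an identically cycled and framed solvent blank, and subtract its modulation bin by bin.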